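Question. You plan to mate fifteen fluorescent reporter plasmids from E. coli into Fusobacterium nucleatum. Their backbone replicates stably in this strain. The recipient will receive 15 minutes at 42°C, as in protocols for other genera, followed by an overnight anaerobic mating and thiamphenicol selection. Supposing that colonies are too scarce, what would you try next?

Model answer. An incompatible replicon is the obvious suspect, but this backbone is stable in the strain.

The weaker assumption is a pretreatment imported from unrelated organisms. A stress that makes one bacterium a better recipient can do nothing for another. Here the import is heat, and trusting it could make an improvable strain seem to have reached its limit.

In the related F. animalis, 15 minutes at 42°C gives no significant gain, whereas ethanol raises efficiency about fourfold. That rests on one strain and has no established mechanism, so for F. nucleatum it is only a lead.

I would split several independent cultures between heat, no treatment and 12% ethanol for 15 minutes, washing the ethanol out before adding donor. Since untreated F. animalis yields only 10^-8 to 10^-7 transconjugants per recipient, I would provisionally use several billion cells per portion. I would count viable cells before and after treatment, and adopt whichever condition gives the most transconjugants per mating.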